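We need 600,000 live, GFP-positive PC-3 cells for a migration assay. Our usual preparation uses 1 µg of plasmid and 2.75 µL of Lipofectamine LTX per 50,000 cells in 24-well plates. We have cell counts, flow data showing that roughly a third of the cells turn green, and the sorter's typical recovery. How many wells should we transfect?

The telling detail is a full microgram of plasmid in a line that responds strongly to foreign DNA. The positive fraction may be needlessly low.

A well containing V viable cells, with positive fraction f and sorting recovery r, yields V × f × r cells. Therefore, wells required = 600,000 / (V × f × r).

A cell turns green only if it receives plasmid and then expresses it. Write f = u × e, where u is the probability of uptake and e is the probability of expression after uptake. In PC-3, delivery is abundant, so cutting DNA should initially cost little in u. Meanwhile, e can rise, probably because antiviral defenses ease, although better lipid complexes may contribute. Their product can thus approach double at a tenth of the dose.

Before scaling up, test 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, always with 2.75 µL lipid and no carrier DNA. The evidence across constructs is thin, so measure V, f and brightness yourself at 24 and 48 hours. Take the lowest dose on the plateau of V × f, and put its values into the formula.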